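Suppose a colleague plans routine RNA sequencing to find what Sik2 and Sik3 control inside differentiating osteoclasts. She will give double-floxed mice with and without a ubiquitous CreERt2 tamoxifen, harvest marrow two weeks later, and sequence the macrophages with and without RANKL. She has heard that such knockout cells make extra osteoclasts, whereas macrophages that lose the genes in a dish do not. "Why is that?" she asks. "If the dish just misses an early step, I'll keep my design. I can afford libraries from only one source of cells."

Nobody has shown why. The mutant animal's environment may prime or enrich precursors, or the genes may act within progenitors earlier than the macrophage. She can choose without settling this, because losing the genes from the macrophage stage onward is not enough to produce the extra osteoclasts. Her design would describe how mutant marrow responds to RANKL, but could not separate what the kinases do during differentiation from differences established before harvest.

Her question calls for deleting the genes after isolation.

1. Take marrow from double-floxed mice, with and without CreERt2, that have never received tamoxifen. Keep each mouse separate.
2. Grow it for three days on non-treated dishes in alpha-MEM with 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF. Keep M-CSF present throughout.
3. Replate in six-well plates for three days.
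4. Divide each preparation between 300 nM 4-hydroxytamoxifen and vehicle for three days, then give fresh medium for three more.
5. Confirm loss of both genes by genomic qPCR or immunoblot.
6. Culture with and without 50 ng/mL RANKL, feeding every three days, and collect RNA at matched times.
7. Seed companion 96-well plates at 2,000 cells per well, and measure TRAP-positive multinucleated cells and secreted TRAP at 10–14 days. Include macrophages from tamoxifen-treated mice of both genotypes, so that the two deletion routes are compared without extra libraries.
8. For each transcript, calculate the log fold change between 4-hydroxytamoxifen and vehicle in Cre-positive cells, and subtract the corresponding change in Cre-negative cells.

She should expect no detectable change in osteoclast formation after deletion in culture, so any transcripts that shift should be described as responses to gene loss in these cells, without being offered as the explanation for the extra osteoclasts. The libraries should be made from the cells deleted after isolation.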